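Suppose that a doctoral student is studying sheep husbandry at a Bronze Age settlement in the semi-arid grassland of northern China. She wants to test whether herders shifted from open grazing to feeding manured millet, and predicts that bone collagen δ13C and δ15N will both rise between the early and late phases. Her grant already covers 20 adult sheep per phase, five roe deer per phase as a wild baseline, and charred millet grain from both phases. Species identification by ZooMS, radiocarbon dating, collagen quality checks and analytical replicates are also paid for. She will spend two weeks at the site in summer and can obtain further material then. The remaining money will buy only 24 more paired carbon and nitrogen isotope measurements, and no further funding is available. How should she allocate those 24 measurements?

Millet is a C4 plant, and manuring raises its δ15N, so sheep eating it should rise in both isotopes. Reading that rise backwards as evidence of foddering works only if open pasture could not produce it too. In semi-arid northern China, that is doubtful. Wild C4 grasses and C4 plants of the goosefoot family grow there, and vegetation on dry, saline or heavily dunged ground can be rich in nitrogen-15. A flock moved onto such ground might show the predicted change without eating any millet.

The roe deer appear to cover this possibility, but consider what they eat. They are selective browsers that favour C3 leaves and herbs, often in more sheltered places. They can reveal a broad environmental shift, yet their values could stay flat while the sheep's pasture changed considerably. More deer would only describe the wrong diet more precisely.

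More sheep are also tempting, but twenty per phase should reveal a substantial shift, and thirty-two would not explain its cause. Misidentified goats, wrong phasing and degraded collagen are already addressed, and using adults largely removes the nursing signal. The charred grain will characterize the crop. What nobody is measuring is the forage on which the competing explanation rests.

Could other animal samples fill the gap? Sequential dentine might reveal seasonal feeding, but 24 measurements would cover only a few teeth. Ancient wild grazers would be useful, but they may not be available in both phases, and need not have fed where herders took their flocks. Plants can be collected from those kinds of ground during her summer visit, when C4 species are growing.

She should therefore spend all 24 on wild forage, sampling open steppe, saline low ground and heavily grazed ground, with four C3 and four C4 samples from separate patches in each, pooling several plants per sample. She should avoid land affected by synthetic fertilizer, and correct the carbon values for the fossil fuel shift in atmospheric carbon dioxide.

Modern plants cannot fix Bronze Age nitrogen values exactly, but we can be reasonably confident that they will show whether local pasture can mimic manured millet. If it can, a joint rise remains ambiguous. If it cannot, her foddering interpretation becomes considerably stronger.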